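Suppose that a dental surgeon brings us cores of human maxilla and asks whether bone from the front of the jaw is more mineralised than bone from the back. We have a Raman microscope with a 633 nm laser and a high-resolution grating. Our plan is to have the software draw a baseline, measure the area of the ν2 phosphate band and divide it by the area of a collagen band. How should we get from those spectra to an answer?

A bone spectroscopist's eye goes straight to the low-wavenumber side of that band. In human maxilla there is a shoulder near 393 cm⁻¹, running from about 380 to 410, and it belongs to the organic matrix. Take the whole area and you have called some of your matrix mineral. Mineral-to-matrix comes out too high, and carbonate-to-phosphate too low.

So first, see where the software pins its baseline. Allow no anchor from 380 to 410, or you can slice off real phosphate.

Second, start with an averaged spectrum and fit from 375 to 500 cm⁻¹. Give phosphate four Gaussians, and give the shoulder a fifth near 392. Make sure the fit holds steady before moving to noisier or coarser spectra.

Third, and this is the part to underline, add up the four phosphate areas only. That sum goes into your ratio.

Is there an easier way? You can integrate just 410 to 460. Neither recommendation comes from testing one against the other. Remember also that organic signal lies under the band itself, making up something like 15% of that window in bovine cortical bone. The fit may absorb it too, and you cannot simply deduct that percentage.

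What if some cores have already been processed with the shoulder included? Choose the most and least mineralised, and calculate each ratio twice from a single fit, with and without the fifth Gaussian. Narrowing the window would be an unfair test, since it also discards phosphate. As a control, run deproteinised bone through the identical fit. Its fifth area should be close to zero, and if it isn't, revise your baseline or fit.

Now compare the shift with the scatter between repeats. If it falls within that scatter, the shoulder matters little, though you have learned nothing about the signal underneath. If it is larger, reprocess every core in the same way.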